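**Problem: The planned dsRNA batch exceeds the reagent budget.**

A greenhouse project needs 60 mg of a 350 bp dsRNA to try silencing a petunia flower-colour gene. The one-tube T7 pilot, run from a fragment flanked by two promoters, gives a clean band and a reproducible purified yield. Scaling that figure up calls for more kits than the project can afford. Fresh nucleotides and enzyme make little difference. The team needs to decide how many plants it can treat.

**Likely cause:** The promoters face each other, and their polymerases probably interfere. Scaling up this template builds a roughly three- to sevenfold yield penalty into the budget.

**Remedy:** Change the layout before cutting plant numbers.

1. Point two T7 promoters outward from a spacer of about 225 bp, each into its own target copy. Keep the copies as direct repeats so that both strands are made, and verify them after cloning.
2. Follow each copy with three terminators, and linearize in the backbone.
3. Transcribe 250 fmol per 20 µL for two hours at 37°C.
4. Digest with DNase and RNase T1, then purify. Terminators with trimming leave fewer apparent multimers than run-off transcription.
5. Calculate micrograms as A260 × 46.5 × dilution factor × volume in mL, and correct for the full-length fraction on a native gel.
6. Multiply the full-length yield per millilitre by the affordable reaction volume, then divide by the dose per plant.

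**Check:** The gain is established for only a few targets and conditions, so pilot both templates before ordering kits.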